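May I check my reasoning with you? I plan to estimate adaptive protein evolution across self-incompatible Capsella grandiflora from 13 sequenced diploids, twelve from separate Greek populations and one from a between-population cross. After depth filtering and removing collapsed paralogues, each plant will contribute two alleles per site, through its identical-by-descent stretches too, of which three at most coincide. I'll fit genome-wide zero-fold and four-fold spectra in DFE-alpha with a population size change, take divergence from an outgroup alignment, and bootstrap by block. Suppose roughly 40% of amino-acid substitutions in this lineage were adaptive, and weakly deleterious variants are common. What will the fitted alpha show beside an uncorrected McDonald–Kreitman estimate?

The McDonald–Kreitman estimate is alpha = 1 − (Pn/Ps)/(Dn/Ds), which assumes that the amino acid polymorphisms you see are neutral. Weakly deleterious variants break that assumption because they contribute to polymorphism but seldom fix. They inflate Pn/Ps, so the method expects too many nonadaptive substitutions and credits too few to adaptation.

DFE-alpha uses the four-fold spectrum to fit the size change, then uses the zero-fold spectrum to estimate the distribution of deleterious effects. From that it predicts how many neutral and deleterious mutations should fix, and attributes the remaining divergence to positive selection.

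Since this relies on allele frequencies, I do wonder about counting both alleles in the identical-by-descent stretches, where a plant really supplies one independent copy. A private variant there becomes a doubleton when it would otherwise be a singleton. But with at most three plants affected at once, you still have 23 independent chromosomes out of 26 in the worst places, and more elsewhere. The same slight distortion falls on zero-fold and four-fold sites, and the demographic fit will absorb much of what they share. That is too little to alter the comparison, so I'd keep those stretches as planned. Taking one plant per population also suits a species-wide estimate, as it limits the influence of local relatedness.

So your fitted alpha should come out near 0.4, allowing for sampling error and an approximate demographic model, with the block bootstrap describing the sampling part. The uncorrected estimate should be clearly lower, and could be near zero or negative. As a rough illustration, if weakly deleterious variants raised Pn/Ps by half, it would give 1 − 0.6 × 1.5 = 0.1. That gap is the adaptation hidden by segregating deleterious variants.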